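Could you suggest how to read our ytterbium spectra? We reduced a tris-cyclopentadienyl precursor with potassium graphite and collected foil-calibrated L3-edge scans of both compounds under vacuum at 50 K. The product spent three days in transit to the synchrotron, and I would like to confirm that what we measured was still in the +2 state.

Compare the main peak positions. That test is weak for 4fⁿ5d¹ ions, whose peaks barely shift, and those need a check for loss of the precursor's second-derivative minimum 2–3 eV below the peak. Your metal is ytterbium, however, so the added electron completes the 4f shell and lowers the peak by 7–8 eV.

Overlay the normalized spectra. If the product's dominant peak lies that far below the precursor's, call it predominantly Yb(II). An additional peak at the precursor's energy indicates Yb(III), so check whether one grows between scans.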